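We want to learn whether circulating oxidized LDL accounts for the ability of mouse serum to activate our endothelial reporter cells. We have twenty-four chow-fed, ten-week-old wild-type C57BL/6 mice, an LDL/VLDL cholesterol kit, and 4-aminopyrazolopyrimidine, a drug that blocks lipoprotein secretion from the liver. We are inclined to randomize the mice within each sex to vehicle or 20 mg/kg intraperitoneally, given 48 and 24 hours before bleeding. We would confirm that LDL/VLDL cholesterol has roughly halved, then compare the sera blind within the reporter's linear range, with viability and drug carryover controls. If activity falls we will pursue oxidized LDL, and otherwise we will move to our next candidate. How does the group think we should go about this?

Chow-fed wild-type mice carry most of their cholesterol in HDL and have little LDL, of which only a small fraction is oxidized. Halving LDL/VLDL cholesterol would therefore be a small absolute change, and the kit would not tell us whether the oxidized fraction had followed. Reduced secretion removes newly made particles first, while oxidation depends on particle age and oxidant exposure. Unchanged reporter activity could simply mean unchanged oxidized LDL.

A fall would be ambiguous too. Aminopyrazolopyrimidine suppresses hepatic lipoprotein output broadly, lowering HDL as well as VLDL and LDL. Since HDL dominates in these mice, it could account for most of the lipoprotein lost. HDL carries sphingosine-1-phosphate, which signals directly to endothelium, and it also restrains inflammatory activation. Depending on our reporter, losing it could either mimic removal of oxidized LDL or conceal it. The drug also causes fatty liver and can make animals ill, so the treated sera may differ in inflammatory proteins and stress hormones.

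Direct effects of residual drug and reporter cell death are covered by the proposed controls, and randomization, blinding and the linear range take care of assignment and measurement bias. None of those separates oxidized LDL from the other changes produced inside the mouse. We would risk pursuing or abandoning the candidate for the wrong reason, and we are quite sure that more animals would not resolve this.

We should skip the drug and use serum from untreated mice, splitting each sample between apoB immunodepletion and mock depletion with control antibody. We should verify that apoB is removed while HDL remains, and add back the native LDL fraction from the same serum at its original concentration. Loss and restoration of activity would justify pursuing oxidized LDL, though oxidation itself would remain to be tested. Unchanged activity after thorough depletion would justify moving to the next candidate.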